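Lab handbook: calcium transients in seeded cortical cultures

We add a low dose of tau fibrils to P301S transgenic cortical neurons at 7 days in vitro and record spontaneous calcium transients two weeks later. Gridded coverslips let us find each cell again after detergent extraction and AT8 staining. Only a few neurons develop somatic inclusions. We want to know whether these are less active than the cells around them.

The control cells here are chosen after extraction, which can erase widespread, seed-induced AT8 staining. If a fraction f of them is equally impaired, you measure only (1 − f) of the true deficit.

1. Pilot seeded and unseeded P301S coverslips, because evidence for this staining is thin and labs' results differ. Fix in detergent-free 4% paraformaldehyde, then permeabilise and stain for AT8 and MAP2.
2. Record seeded and unseeded P301S and wild-type cultures, to separate seeding from genotype.
3. If AT8 distinguished the pilot cultures, stain recorded coverslips likewise, extracting sisters to confirm aggregates. Image identically, with provisional somatic, neuritic and puncta thresholds at the unseeded 95th to 99th percentiles. Score cells blind as inclusion-bearing, early-pathology or apparently unaffected, so that diffuse or punctate cells leave the control group.
4. If AT8 was high regardless, it cannot define early pathology. Score only inclusions, blind, using MC1, pFTAA or extraction.
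5. Compare classes within coverslips at several thresholds. Always compare negative neighbours with unseeded P301S neurons too, since a deficit could mean hidden pathology or network effects.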